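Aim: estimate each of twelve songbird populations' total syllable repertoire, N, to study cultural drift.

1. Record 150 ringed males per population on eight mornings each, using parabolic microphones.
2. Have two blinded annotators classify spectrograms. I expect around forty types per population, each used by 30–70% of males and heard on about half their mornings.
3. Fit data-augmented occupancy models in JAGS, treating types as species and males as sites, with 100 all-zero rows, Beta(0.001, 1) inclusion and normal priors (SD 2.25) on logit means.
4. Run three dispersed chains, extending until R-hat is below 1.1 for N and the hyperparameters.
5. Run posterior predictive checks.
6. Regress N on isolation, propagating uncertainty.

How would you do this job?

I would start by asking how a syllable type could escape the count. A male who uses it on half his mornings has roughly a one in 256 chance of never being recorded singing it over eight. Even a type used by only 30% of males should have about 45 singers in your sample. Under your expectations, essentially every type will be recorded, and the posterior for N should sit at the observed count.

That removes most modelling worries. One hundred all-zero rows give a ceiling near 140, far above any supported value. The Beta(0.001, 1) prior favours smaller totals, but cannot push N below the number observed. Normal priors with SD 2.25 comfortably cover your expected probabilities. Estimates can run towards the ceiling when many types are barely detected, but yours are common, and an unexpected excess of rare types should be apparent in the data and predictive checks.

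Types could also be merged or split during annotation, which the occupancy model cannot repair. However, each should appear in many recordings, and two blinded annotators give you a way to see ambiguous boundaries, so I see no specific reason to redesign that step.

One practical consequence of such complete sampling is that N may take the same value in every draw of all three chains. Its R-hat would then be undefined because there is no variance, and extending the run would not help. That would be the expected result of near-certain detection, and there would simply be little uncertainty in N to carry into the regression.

But what happens if N is only nearly constant? That depends on how easily an empty row's inclusion indicator can switch. In the usual formulation, it can change only while no male is assigned that type. With 150 males and types used by 30–70% of them, that state is extremely improbable for an included type. An excluded row will therefore rarely switch on, and one that starts on, or gets there, may be slow to switch off. One chain could linger above the observed count while the others never move. With almost no variance within chains, even that small disagreement could make R-hat very large or infinite. Step 4 thus risks extending runs indefinitely because the survey is so complete, even when the hyperparameters have settled.

I would keep the recording, annotation and model, but apply the 1.1 stopping threshold only to the hyperparameters. For N, I would inspect the traces of the three chains, started from different inclusion indicators, and report any sticking alongside the estimate and the observed count. A gap between stuck chains should not enter the regression as real uncertainty about the repertoire. If types are as common as you expect, the detection arithmetic is what justifies taking the observed count as essentially complete.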